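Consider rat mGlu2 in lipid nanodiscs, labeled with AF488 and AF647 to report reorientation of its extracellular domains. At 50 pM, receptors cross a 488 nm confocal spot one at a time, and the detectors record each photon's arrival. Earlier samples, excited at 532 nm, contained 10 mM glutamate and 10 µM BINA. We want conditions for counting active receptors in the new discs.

Receptors emit in bursts, whereas dissolved ligand emits continuously. Background is therefore B = B₀ + kc, with buffer rate B₀, ligand concentration c and wavelength-dependent brightness k. Background photons arrive 1/B apart on average, so a search accepting 0.16 ms gaps requires B well below 6 kHz.

BINA's k matters at 488 nm. Dropping from 10 to 1 µM cuts kc tenfold, keeping bursts distinguishable while preserving full reorientation with saturating glutamate. Evidence comes from one setup, so measure blanks and compare both doses on a green-excited reorientation sensor in nanodiscs.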